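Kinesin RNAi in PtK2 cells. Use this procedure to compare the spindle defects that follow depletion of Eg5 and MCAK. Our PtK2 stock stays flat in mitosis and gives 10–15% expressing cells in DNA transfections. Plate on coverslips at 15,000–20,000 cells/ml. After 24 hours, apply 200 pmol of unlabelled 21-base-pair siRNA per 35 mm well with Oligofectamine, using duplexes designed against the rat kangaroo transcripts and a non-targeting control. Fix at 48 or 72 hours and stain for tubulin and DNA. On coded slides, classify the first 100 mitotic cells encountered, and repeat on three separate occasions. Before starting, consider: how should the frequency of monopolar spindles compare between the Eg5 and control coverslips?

Your 10–15% DNA transfection rate raises the question of whether enough cells will receive siRNA, and unlabelled duplexes will not tell you which ones did. However, a plasmid must reach the nucleus and be expressed, whereas a short duplex only needs to reach the cytoplasm, so that figure is a poor guide. Your dose, roughly 100–200 nM depending on volume, is ample. Eg5-depleted cells also arrest and accumulate in the population you score. As a rough illustration, if only 15% were depleted but stayed in mitosis five times longer, they would make up nearly half of the mitotic cells. Delivery would have to be very poor to hide that.

The handling steps could matter too. Medium changes and washes can detach rounded, arrested cells, selectively removing your phenotype, but your stock stays flat, so gentle handling should retain most of them. Oligofectamine and the duplex load may stress sparse cultures, but the non-targeting control shares that exposure, and neither is likely to produce many monopoles. Prolonged arrest can end in death or mitotic slippage, so 72 hours may not look stronger than 48.

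You should see far more monopolar spindles on the Eg5 coverslips, because Eg5 drives pole separation. My rough expectation is half or more of the mitotic cells, against a few percent at most in controls, with chromosomes arranged around a single aster. MCAK depletion should mostly leave spindles bipolar, with excess astral microtubules and alignment or segregation errors. You can proceed as planned, remembering that the monopolar fraction does not measure transfection efficiency.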